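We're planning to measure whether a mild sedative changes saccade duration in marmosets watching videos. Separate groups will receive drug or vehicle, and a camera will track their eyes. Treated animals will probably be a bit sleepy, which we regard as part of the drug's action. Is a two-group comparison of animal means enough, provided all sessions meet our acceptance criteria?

It is enough if both groups lose similar amounts of gaze data in similar patterns. Drooping eyelids can hide the pupil, so find out by computing percent invalid samples for each animal and comparing treatments within each task.

If loss is unequal, run your regression twice, once with treatment alone and once with that percentage as an additional continuous predictor. Give both treatment coefficients and confidence intervals, whatever the loss term's p-value. Loss caused by the drug still counts, because it could alter which saccades get measured.

The evidence comes from headset search tasks in children with and without ADHD. A significant saccade difference there can become inconclusive on adjustment, despite universally acceptable recordings that mostly lose about 1% or less. For marmosets, this is a reason to look. Adjustment hasn't been validated as the more accurate answer, so use it to test robustness.

If coefficient and interval stay put, report that the effect holds after allowing for overall loss. Considerable shrinkage, an inconclusive result or completely separate loss ranges would not show that the drug does nothing. In those cases, report that treatment and tracking quality cannot be told apart here.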